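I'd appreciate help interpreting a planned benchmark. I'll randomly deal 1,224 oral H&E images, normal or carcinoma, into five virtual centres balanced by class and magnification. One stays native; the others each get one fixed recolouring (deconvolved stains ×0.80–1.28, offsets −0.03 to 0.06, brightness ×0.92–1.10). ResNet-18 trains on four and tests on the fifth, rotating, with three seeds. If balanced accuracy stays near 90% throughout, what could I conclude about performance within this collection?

The obvious reading is that the classifier separates normal from carcinoma images in this collection at about 90% balanced accuracy, and keeps doing so under a modest recolouring withheld from training.

That would be undone if recolouring supplied a shortcut to the diagnosis. For this to happen, the transformation would have to be associated with the label, as it would be if carcinomas were mostly darkened and normal images mostly lightened. Your centres are balanced by class and magnification, and each applies one fixed transformation to both classes, so knowing the recolouring tells the network nothing about the label. Scaling haematoxylin may affect a nucleus-rich carcinoma more visibly, but that acts on a difference already present in the tissue. The rotation that holds out the native centre also tests on untouched images, where a model dependent on an artificial cue would lose accuracy. In your scenario it stays near 90% there too.

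The straightforward reading therefore holds. Report each held-out centre's score with its spread across the three seeds, and describe it as image-level performance, since images were what you randomised and a patient's fields can fall on both sides of the split. Within this collection, ResNet-18 achieves about 90% balanced accuracy and is stable across the stain and brightness shifts you tested.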